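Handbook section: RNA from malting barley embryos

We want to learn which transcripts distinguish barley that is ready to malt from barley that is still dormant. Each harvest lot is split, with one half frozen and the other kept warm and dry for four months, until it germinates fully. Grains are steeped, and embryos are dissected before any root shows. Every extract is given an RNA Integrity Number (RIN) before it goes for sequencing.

1. Allow for the warm-stored half scoring about two RIN units below the dormant half, so 8.5 may become 6.5. Full germination does not guarantee intact RNA, and a short steep cannot be relied on to restore it.
2. Pilot both halves. The estimate rests on one red rice genotype under one storage regime, so barley needs its own measurement.
3. Arrange acceptance of RINs near 6, with one degradation-tolerant library method throughout. The usual threshold of 7 could remove every malting-ready sample.
4. Extract the halves together. A uniform drop beside intact dormant controls suggests a treatment effect, which extracting again is unlikely to cure. Check technique if controls also drop, replicates scatter, or scores fall well below 6.
5. Do not simply adjust expression for RIN. It is confounded with dormancy, so adjustment can erase real differences. Also steep grain for several days somewhere too cold for germination, giving a second low-RIN group. If only one of the two diverges strongly from dormant grain, degradation is an unlikely main cause, although individual transcripts may still be biased.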